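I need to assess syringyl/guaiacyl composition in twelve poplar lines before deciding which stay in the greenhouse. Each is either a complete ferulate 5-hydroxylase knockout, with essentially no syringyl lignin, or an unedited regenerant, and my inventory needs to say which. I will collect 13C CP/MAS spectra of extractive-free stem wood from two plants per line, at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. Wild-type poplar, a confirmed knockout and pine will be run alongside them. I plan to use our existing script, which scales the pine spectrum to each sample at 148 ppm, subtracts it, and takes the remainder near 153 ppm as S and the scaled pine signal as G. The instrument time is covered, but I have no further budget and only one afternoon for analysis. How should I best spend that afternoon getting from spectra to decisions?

The 148 ppm signal in ordinary poplar isn't all guaiacyl. Syringyl units with an etherified phenol put their C3 and C5 near 153 ppm, but those with a free phenol fall near 148. Scaling pine there therefore counts some S as G and subtracts too much, leaving a remainder that mostly represents etherified S, though results differ between labs on whether the subtraction really lowers S/G and compresses its range. Cross polarization adds its own bias, since these carbons have no attached protons and needn't respond equally at 2 ms. I wouldn't report the output as a true S/G ratio.

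But the inventory only asks whether S is there. Unedited poplar is rich in syringyl units, most of them etherified, so I expect a large remainder even after oversubtraction. A complete knockout has essentially none to lose. The bias narrows the gap, but it is very unlikely to close it. Partial knockdowns or chimeras would make that narrowing matter, and these lines are all one type or the other.

Could a knockout look positive? Guaiacyl lignin has a shoulder reaching toward 153, and pine won't match poplar's shape exactly, so a small residual is plausible. The confirmed knockout goes through the same subtraction and shows me what that residual looks like. Tannins also resonate nearby, but extracted stem wood should hold little, and the knockout control should share that background. At 50 MHz, 7 kHz spinning puts sidebands 140 ppm from their parent peaks, so those from the carbohydrate, aromatic and carbonyl signals miss this region.

Peak fitting would spend the afternoon refining numbers whose exact values can't change a decision. A contact time series or wet chemistry would do no more for the classification. The two poplar controls already show what each answer looks like, and two plants per line give me a check on consistency.

I'm confident the existing script is enough. I'll run it unchanged on everything, plot the remainder relative to the scaled pine signal, and label each line by whether its two plants sit with the wild type or the confirmed knockout. I expect two well separated groups, and the inventory can be updated the same afternoon.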